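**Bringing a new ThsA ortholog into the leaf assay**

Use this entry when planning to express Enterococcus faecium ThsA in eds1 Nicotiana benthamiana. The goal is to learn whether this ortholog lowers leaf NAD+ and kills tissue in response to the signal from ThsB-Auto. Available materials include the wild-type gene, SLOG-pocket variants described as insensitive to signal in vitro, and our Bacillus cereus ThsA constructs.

The essential comparison is each pocket variant against wild type, both without ThsB. In these leaves, B. cereus pocket mutants deplete more NAD+ than unstimulated wild type, and R371A kills tissue. The E. faecium variants lose signal sensitivity in vitro, but assume neither safety nor autoactivity for them in leaves.

1. Make a catalytically dead version of the ortholog, using the substitution corresponding to B. cereus N112A. This control does not depend on how the pocket behaves.
2. Induce Agrobacterium for about 3 hours in 10 mM MES (pH 5.60), 10 mM MgCl2 and 100 μM acetosyringone to promote DNA transfer.
3. Infiltrate 4- to 5-week-old plants separately with each variant, wild type, the dead enzyme, empty vector and SARM1-TIR at OD600 0.80, including p19 at 0.05. Wild type defines basal activity, SARM1-TIR is the positive control, and p19 limits silencing.
4. Coexpress wild type with ThsB-Auto, wild type with inactive ThsB-Auto E85Q, and the dead enzyme with ThsB-Auto, at 0.40 each. These pairs test whether both catalytic activities are needed, though not whether the signal acts through the pocket.
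5. At 40 hours, freeze and homogenize three 6-mm discs per sample. Add 300 μl cold lysis buffer and spin at 5000 rpm for 5 minutes at 4°C. Dilute 1:3 and assay NAD+. Keeping samples cold limits further NAD+ loss.
6. Score death at days 5–6, because an early look can miss slow killing. Run the comparison at least three times to allow for variation between plants.
7. Drop any variant that depletes more NAD+ than unstimulated wild type from the negative controls. Call the others signal-blind only after showing that they accumulate and fail to respond to ThsB-Auto, since an absent protein also looks inactive.
8. Judge the ortholog's response against two default negatives: wild type with E85Q, and the dead enzyme with ThsB-Auto.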